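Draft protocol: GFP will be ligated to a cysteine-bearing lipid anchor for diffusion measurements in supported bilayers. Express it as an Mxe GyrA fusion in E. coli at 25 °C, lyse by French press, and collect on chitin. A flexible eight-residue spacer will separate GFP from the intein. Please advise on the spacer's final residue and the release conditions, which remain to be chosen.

Comments: That residue governs both survival during production and release afterward. Where one choice controls both, favoring quick release can spend the material prematurely. Here the highly ranked Lys, Arg and Gln can let nearly half the GFP hydrolyze off in the cells, beyond the reach of any anchor.

Gly, though ranked low, can lose less than a tenth and still give ample thioester. This hasn't held in every lab, so include a trial.

1. End the spacer in Gly, and prepare one backup junction.
2. Express a pilot for six hours at 25 °C. Estimate loss from the mass-corrected fusion and free intein bands on a thiol-free gel.
3. If loss is high, change junction or try 18 °C, comparing intact fusion per liter.
4. Bind without thiols, then cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature.
5. Check the beads for residual fusion and confirm the thioester (+124 Da).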